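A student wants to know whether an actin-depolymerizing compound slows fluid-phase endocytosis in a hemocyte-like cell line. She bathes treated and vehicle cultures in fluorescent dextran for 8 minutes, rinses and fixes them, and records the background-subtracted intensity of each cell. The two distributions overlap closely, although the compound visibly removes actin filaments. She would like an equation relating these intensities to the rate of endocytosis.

Start by following the dye. It enters at a constant rate J, and internal dye leaves with rate constant k. Treating the cell as one pool gives dF/dt = J − kF. With no dye at the start,

F(t) = (J/k)(1 − exp(−kt)).

At long times, F approaches J/k, which cannot distinguish normal traffic from equally slowed entry and exit. At short times, F ≈ Jt(1 − kt/2). Thus F/t estimates J within about 10% only when t < 0.2/k.

Exit can be quick, with some fly cells losing around 40% of their load in five minutes. For an illustrative k of 0.2 per minute, the usable window is just 1 minute.

Now let a drug halve entry and abolish exit, an idealization of the way Latrunculin A inhibits both. Treated signal is Jt/2, so the treated-to-control ratio is

R(t) = kt/[2(1 − exp(−kt))].

With the same k, R is about 0.55 at 1 minute and 1.0 at 8 minutes. Her overlapping distributions are therefore compatible with a large defect.

The equations lead to the following procedure.

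1. To obtain J, pulse separately timed dishes for 1 minute with 1–2 mg/mL dextran. Gain brightness through concentration or detection, because extra time restores the bias.

2. To trace R, also pulse for 3, 5 and 10 minutes, holding total drug exposure at 30 minutes.

3. To obtain k, remove the entry term. Load untreated cells for about 2 hours, wash, and chase without dye in compound or vehicle. Sample densely for 5 minutes and calculate the initial fractional loss per minute. Shorten the pulse if it exceeds 0.2/k.

4. For FITC, apply 30 mM ammonium chloride after fixation so that acid quenching is not counted as exit.

A ratio rising toward one, with reduced k, indicates inhibition in both directions. One pool is a simplification, long loading may underestimate early recycling, and the supporting evidence is narrow. She should therefore verify that her controls rise roughly linearly around the shortest pulse.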